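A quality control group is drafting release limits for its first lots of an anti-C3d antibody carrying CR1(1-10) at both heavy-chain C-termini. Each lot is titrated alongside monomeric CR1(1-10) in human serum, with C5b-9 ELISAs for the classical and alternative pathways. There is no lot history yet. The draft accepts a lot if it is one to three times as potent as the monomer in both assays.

**1. Will the draft select good lots?**

It could reject good lots and pass damaged ones. Intact fusion should be about 6 to 12 times as potent as monomer in the alternative pathway, probably through bivalent binding to clustered C3b. Only the classical pathway, whose convertases are built on C4b, stays near the additive value of two.

**2. What should replace it?**

Calculate R = IC50(monomer)/IC50(fusion) for each pathway, using moles of intact protein on the same plate at identical serum dilution. Start with limits of about 4 to 15 for the alternative pathway and 1 to 3 for the classical. These are judgments drawn from one protein family and do not describe lot variation. Once verified lots have independent runs, use each pathway's mean log R plus or minus three standard deviations.

**3. What would a ratio of two in both assays mean?**

It would suggest lost bivalency despite the classical pass, so check for clipping. If both ratios were low, you would instead suspect overestimated concentration or general inactivation.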